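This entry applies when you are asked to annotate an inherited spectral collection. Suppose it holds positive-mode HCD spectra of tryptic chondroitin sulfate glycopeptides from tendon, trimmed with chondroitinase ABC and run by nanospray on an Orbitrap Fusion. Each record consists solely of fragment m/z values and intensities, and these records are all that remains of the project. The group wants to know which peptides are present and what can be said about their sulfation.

Annotate the fragments as usual, and expect them to undercount sulfate.

1. Note what the records contain. Distrusting positive mode can waste a good count when an intact precursor mass is available, since trimmed glycopeptides lose only limited sulfate in this instrument's nanospray source. These records have no precursor masses, so everything in them was measured after HCD, where loss is extensive.
2. Select spectra containing m/z 362.11 and 214.09. These ions mark the trimmed chondroitin sulfate glycopeptides.
3. Assign each peptide from at least three b/y ions, together with linker fragments or the bare peptide. Sulfate loss does not prevent this identification.
4. Record the sulfates on confidently assigned fragments. A fragment that retains sulfate shows that the parent had at least that many, whereas a fragment without it may have shed it. Do not add counts across fragments, because they may contain the same sugars.
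5. Report each peptide with the highest count seen on a single fragment, written as "at least" that number. Where no sulfated fragment appears, enter "sulfation undetermined."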